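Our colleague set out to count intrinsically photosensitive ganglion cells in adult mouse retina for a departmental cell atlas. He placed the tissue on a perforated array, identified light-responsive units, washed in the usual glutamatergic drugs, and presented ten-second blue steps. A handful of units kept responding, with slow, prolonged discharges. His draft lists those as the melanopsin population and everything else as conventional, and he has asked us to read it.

The listed cells are plausible, but expect them to represent only about a third of the putative population, probably chiefly M1. In other types, melanopsin is probably too weak to cause spikes once synaptic input is removed. Silence under drugs cannot justify calling a cell conventional.

He should record fresh retinas, adding a classifier ahead of the drugs.

1. Calibrate melanopsin-high and melanopsin-low lights to equal excitation of each cone opsin. Red-cone knock-in mice make this easier. Both lights must transiently saturate rods, or unequal rod drive will confound the result.
2. Allow 90 minutes of dark adaptation. Interleave the lights for ten trials each, using 10 s on and 80 s off.
3. Score a pass when the high light produces more spikes in the closing 5 s or the 10 s after offset (t-test, p < 0.0025), without a corresponding excess in the initial 0.5 s. If many units differ at onset, revisit the calibration and intensity.
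4. Only now introduce 80 µM DNQX and 130 µM DL-AP4, confirming the loss of responses to 500 ms flashes.
5. Run ten 10 s, 460 nm steps, 90 s apart, near 15.7 log melanopsin-effective photons/cm²/s. Find the peak 10 s window between onset and 15 s after offset, and require it to exceed the 10 s before the step (p < 0.0025).
6. Pool the positives from both tests. Describe drug-resistant responders as probably M1-enriched, spectral-only responders as putative non-M1, and the rest as showing no detected melanopsin input.

Pooling is essential. Most drug-resistant cells will fail the spectral test, probably through persistent firing or depolarization block, and he must keep them anyway.

This approach has not worked uniformly across laboratories, so he should repeat it in melanopsin knockouts to measure false positives. A total near the anatomical 5% would be encouraging, but would verify neither individual cells nor their subtypes.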